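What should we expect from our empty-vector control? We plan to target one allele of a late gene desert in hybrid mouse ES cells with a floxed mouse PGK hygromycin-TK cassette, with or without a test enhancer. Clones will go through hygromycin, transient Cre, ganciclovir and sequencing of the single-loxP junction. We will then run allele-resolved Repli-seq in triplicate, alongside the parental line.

Natural timing differences between homologs often cause concern, but your parental samples let you subtract them. The other question is whether the means of selection alters the thing measured, as an active gene within the assayed domain can. Left in place, mouse PGK on this short marker can advance a late locus, probably through transcriptional elongation. Human PGK does not at that locus, which makes it the default for a retained marker with a short transcript.

For that to matter, the cassette must still be there when you label the cells. Yours will be gone, since Cre removes it and the single-loxP junction confirms the loss.

Expect the control's difference between alleles to match the parent's, within replicate variation. Keep your mouse PGK vector, carry out the workflow as written, and read the enhancer line against that control.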